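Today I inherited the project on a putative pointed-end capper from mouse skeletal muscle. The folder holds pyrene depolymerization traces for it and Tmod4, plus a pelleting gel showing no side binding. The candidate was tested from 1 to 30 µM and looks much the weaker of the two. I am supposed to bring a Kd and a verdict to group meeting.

What can these traces tell me? They show how well it retains subunits, and the clean gel doesn't turn that midpoint into a Kd. It might stop incoming monomers with a hundredfold less protein, enough to catch Tmod4. That behavior is documented in just one family, so I can't simply divide by a hundred.

I need growth curves, and reusing the old doses could give me nothing but plateau. I'll begin at 2 nM and work up to micromolar, with Tmod4 alongside. Each dose gets incubated with 0.8 µM F-actin plus 8 nM capping protein before I add 2 µM monomer (8% pyrene) in polymerization buffer.

I'll fit control-normalized initial slopes against concentration c using r = 1 − A·c/(K + c), letting maximal inhibition A float. The midpoint K goes on my slide as an apparent Kd, beside the depolymerization IC50.

I also owe checks on barbed-end growth by microscopy, monomer binding by sedimentation velocity, and nucleation at high doses. True affinity will have to wait for a direct binding experiment.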